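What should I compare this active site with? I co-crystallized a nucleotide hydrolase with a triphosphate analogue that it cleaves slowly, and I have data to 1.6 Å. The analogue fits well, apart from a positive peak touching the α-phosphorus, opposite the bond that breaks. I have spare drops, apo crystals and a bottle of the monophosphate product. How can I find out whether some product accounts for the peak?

Best answer: As the analogue reacts in the lattice, in-line attack inverts phosphorus and leaves the new oxygen on the attack axis. Product can stay that way even without ordered metal or leaving group. Bottled product may bind in a relaxed pose, leaving your peak looking like a pentacovalent intermediate.

So age your spare co-crystals, without fresh analogue, until omit maps show only monophosphate. Build it from that density, then refine it at occupancy 1 − q alongside substrate at q. This behaviour is known from one enzyme, so compare a product soak too.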